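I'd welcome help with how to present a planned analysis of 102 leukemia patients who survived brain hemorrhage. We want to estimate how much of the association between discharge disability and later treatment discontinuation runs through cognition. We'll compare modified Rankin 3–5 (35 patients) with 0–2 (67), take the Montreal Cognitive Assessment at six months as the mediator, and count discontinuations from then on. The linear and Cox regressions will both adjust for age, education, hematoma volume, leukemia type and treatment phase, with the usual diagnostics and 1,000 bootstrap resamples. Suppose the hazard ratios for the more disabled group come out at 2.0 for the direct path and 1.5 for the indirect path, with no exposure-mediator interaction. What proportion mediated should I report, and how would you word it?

Your two paths multiply to a total hazard ratio of 2.0 × 1.5 = 3.0. The proportion mediated then depends on the scale. As a share of the excess hazard it is (3.0 − 2.0)/(3.0 − 1), or 50%, whereas on the log-hazard scale it is ln(1.5)/ln(3.0), or 37%. Both describe the same result, so the scale needs naming.

Splitting the Rankin scale does discard information. Severity differences within each group could influence both MoCA and stopping, letting cognition absorb some of disability's direct effect. To explain an indirect ratio of 1.5 entirely, though, those differences would have to account for essentially all of MoCA's association with stopping, even after adjustment for hematoma volume and the other covariates. A modest shift is more likely. The 0–2 versus 3–5 split is also the conventional boundary of independence and was chosen in advance, so I would keep it, with the full grade as a sensitivity analysis.

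The Cox decomposition is also approximate when discontinuation is common. That should affect the figure less than sampling error in 102 patients, but it is a reason to say "about" and give the two path estimates prominence.

I would report 50% on the excess-hazard scale, recalculating it in each bootstrap resample, and word it like this: "Among patients still on treatment at six months, discharge modified Rankin 3–5 was associated with a higher hazard of subsequent discontinuation than 0–2 (total HR 3.0), comprising a direct HR of 2.0 and an indirect HR of 1.5 through six-month MoCA. Cognition accounted for an estimated 50% of the excess hazard (95% bootstrap CI, X to Y; 37% on the log-hazard scale). A causal interpretation assumes no unmeasured confounding of the relations among disability, cognition and discontinuation." Add intervals for each hazard ratio, and expect the one for the proportion to be wide.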